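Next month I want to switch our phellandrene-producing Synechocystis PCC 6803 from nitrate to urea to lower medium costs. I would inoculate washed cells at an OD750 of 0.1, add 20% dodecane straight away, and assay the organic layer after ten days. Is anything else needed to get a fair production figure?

Check the overlay timing first, as your strain may behave like Cyanothece PCC 7425. There, immediate dodecane reduces growth and product in dilute urea cultures while largely sparing growth on nitrate. A 72-hour wait gives partial relief, which could reflect either a thicker culture or cells having adapted to urea.

Run flasks overlaid at inoculation, at 72 hours and never, with matching controls given 2 mM nitrate per 1 mM urea. The solvent-free flasks distinguish dodecane inhibition from weak growth on urea. Adopt the timing that recovers the most phellandrene per culture volume.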